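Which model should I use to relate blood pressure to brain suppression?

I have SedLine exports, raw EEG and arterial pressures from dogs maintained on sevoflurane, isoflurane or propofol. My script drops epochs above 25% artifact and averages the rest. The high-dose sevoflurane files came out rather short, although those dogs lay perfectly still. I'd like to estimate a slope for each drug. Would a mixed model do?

Best answer: Those short files from motionless dogs suggest your filter removed heavy suppression, which SedLine sometimes calls artifact. That could bias the slopes unequally. On limited evidence, artifact at peak suppression averages well above awake levels with sevoflurane but below them with isoflurane and propofol, for unexplained reasons.

Before modeling, review raw EEG, suppression ratio and muscle activity throughout, since low-artifact epochs can be heavily suppressed too. Restore nearly flat epochs with little muscle activity and acceptable impedance. Then fit your mixed model with and without exclusions, reporting losses by drug and dose.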